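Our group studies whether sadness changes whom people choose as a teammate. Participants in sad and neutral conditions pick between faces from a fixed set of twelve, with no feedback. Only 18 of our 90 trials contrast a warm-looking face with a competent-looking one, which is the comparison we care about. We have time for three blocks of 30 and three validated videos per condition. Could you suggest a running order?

The natural first draft is a video and six warmth-versus-competence trials per block. That may cost you a third to a half of your effect, since renewed sadness can show up clearly in self-reports while steering choices less with each block.

Present all 18 in the block after the first video, mixed with only enough fillers to hide your aim, and register that group comparison as primary. Save the other pairings for later. Evidence for this fading is still sparse, so check the choice gap in each block when you pilot.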